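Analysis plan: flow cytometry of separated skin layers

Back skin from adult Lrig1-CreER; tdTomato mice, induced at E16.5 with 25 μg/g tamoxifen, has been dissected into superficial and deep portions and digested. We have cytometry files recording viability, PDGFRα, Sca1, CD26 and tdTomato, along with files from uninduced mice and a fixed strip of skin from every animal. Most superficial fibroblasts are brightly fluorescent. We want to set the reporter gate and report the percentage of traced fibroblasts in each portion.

An efficiently induced E16.5 Lrig1 trace includes cells of the lower dermis, whether it is read by microscope or cytometer. Sparse labelling is concentrated in arrector pili and dermal papilla. Strong labelling like ours extends to numerous sheath cells, reticular fibroblasts and a few Sca1+ cells in the fat. Using the deep portion as the negative sample would therefore push the gate too high, and calling its red cells dissection carry-over would discard real signal.

We will set the tdTomato gate on uninduced skin processed identically. Within live single cells, we will report 100 × tdTomato+ PDGFRα+ events ÷ all PDGFRα+ events for each portion and mouse, matching hair cycle stage. Sca1 will identify lower dermal fibroblasts, and Sca1+ red events will be retained. CD26 will not define papillary cells, since most adult reticular fibroblasts express it.

Digestion mixes sheath cells with their neighbours, so we will count them separately in the fixed strips. Existing expectations come mainly from sections of few animals, so no expected deep percentage will serve as a purity criterion.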